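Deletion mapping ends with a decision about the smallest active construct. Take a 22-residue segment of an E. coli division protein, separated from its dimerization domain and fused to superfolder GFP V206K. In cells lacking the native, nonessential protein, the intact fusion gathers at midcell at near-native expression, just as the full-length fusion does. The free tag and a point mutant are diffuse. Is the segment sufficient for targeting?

A tag can exaggerate sufficiency when it self-associates and stands in for a missing dimerization domain, as mCherry apparently can. This GFP, however, carries the monomerizing lysine at position 206, so the segment has already localized without an added dimerizer. The ordinary conclusion holds, and further tag variants are not needed. Count the fraction of fluorescent cells with midcell signal in replicate cultures and report the segment as sufficient for targeting. That claim leaves open whether the segment pairs with itself or supports the protein's function.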